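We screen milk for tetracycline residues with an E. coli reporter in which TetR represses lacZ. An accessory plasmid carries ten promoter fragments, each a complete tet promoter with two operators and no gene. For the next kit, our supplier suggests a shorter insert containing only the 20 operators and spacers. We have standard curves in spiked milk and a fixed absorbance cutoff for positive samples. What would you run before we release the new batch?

Your color appears when too little active TetR remains to repress lacZ, whether tetracycline has inactivated it or extra operators have captured it. Operators freed from their promoters capture TetR more effectively, so the same 20 sites should give darker blanks, a lower midpoint and less fold induction. Carrying over your cutoff could make clean milk test positive.

1. Request 5, 10 and 20 bare operators, with varied 10–30 bp spacers, no sigma factor binding elements and a trailing terminator.
2. Assay them alongside the current plasmid and empty backbone, using residue-free milk and standards extending below your lowest. The evidence for this ranking is narrow, so its size needs measuring in your kit.
3. Fit absorbance to αk + kIⁿ/(Kⁿ + Iⁿ), where I is tetracycline concentration, αk is blank signal, k is amplitude, K is midpoint and n is steepness. Reject nearly flat curves.
4. Take the shortest array with adequate sensitivity and separation from blanks, then set a fresh cutoff.
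5. Confirm insert length by digest after production-scale passaging.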